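Anyone staining Toxoplasma cysts would assume that using the same detergent throughout makes young and old cysts comparable. But mild detergent strips a protein from the edge of older cysts much more readily, for reasons still unproven. You see what looks like development, and you made it at the bench.

Now take immunologists who image antibody fragments bound to a vaccine antigen. Firmly bound fragments come through purification, while weak ones possibly let go, so real binding sites can be missed. In both fields, the preparation can take a selective toll, and the survivors give you no warning.

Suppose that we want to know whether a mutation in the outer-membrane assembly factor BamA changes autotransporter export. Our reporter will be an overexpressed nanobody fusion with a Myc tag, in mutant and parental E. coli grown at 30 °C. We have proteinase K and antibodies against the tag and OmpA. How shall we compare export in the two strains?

Think of the strains as young and old cysts, since an identical digest may not treat them identically. Think of OmpA as the tight binder that comes through regardless. If the reporter or the mutation compromises the envelope, protease could destroy unexported fusion. Notice that our error runs towards too much export, so we might overlook a defect or even call it an improvement.

You couldn't deduce the size of this from my examples. With difficult fusions, OmpA can hold at around 90%, possibly because it is anchored, while soluble periplasmic SurA drops by nearly half. You can lose half your reporter with almost none outside. So split each induced culture into mock and digested portions, and measure SurA as well as fusion in both strains. Count export only where fusion loss clearly outstrips SurA loss in those same cells. Then confirm the comparison by staining for the tag without permeabilising.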